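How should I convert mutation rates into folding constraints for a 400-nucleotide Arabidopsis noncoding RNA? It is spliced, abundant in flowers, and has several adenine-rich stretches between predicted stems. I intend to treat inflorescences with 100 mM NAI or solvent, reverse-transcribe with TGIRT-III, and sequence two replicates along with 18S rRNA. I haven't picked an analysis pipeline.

That conversion gives one meaning to numbers from four different reporters. If one reporter has a compressed range, its highest values resemble the others' low ones, and a shared rule misreads them. Folding software rewards pairing at low values, so a muted adenine signal could zip your linkers into false stems.

Plan for this provisionally: NAI with TGIRT-III can leave adenine with the smallest mutation increase, contrary to its reputation in SHAPE.

Retain positions covered by 1,000 reads in both treated and solvent libraries, and plot cumulative distributions of their rates for each base before any scaling. Subtract the background, and examine accessible, unpaired 18S positions. If adenines there are weak but still exceed paired adenines, try normalizing base by base. If the two are indistinguishable, supply no adenine constraints, because rescaling would magnify noise. Neither fix is validated, so apply one to your RNA only if it brings the 18S model closer to the known structure.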